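Calcium precipitation is meant to collect alginate from a seaweed extract so that it can be weighed. After a mild extraction, however, the pellet holds much else, including fucose-rich polysaccharide. The balance registers all of it, and the reported alginate yield can be far too high.

Calipers are meant to size a tumor in a mouse's cheek. A small tumor lies within muscle, so the jaws close on normal tissue too, and can report a substantial volume where there is almost no tumor. Repeating the reading repeats the error.

Both methods gather up the target with other material and give the whole amount the target's name.

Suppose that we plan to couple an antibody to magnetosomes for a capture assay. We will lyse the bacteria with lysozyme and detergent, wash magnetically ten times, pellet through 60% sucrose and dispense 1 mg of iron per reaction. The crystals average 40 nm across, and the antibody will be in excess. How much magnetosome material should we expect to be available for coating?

Here too a collection step is followed by a measurement of everything collected. The magnet, like the calcium, can gather more than is wanted, because unlysed cells are magnetic. The iron assay, like the calipers, includes that extra material. We should therefore expect less than the nominal amount, and might wrongly blame the coupling chemistry for a low antibody load.

The size of the shortfall depends on facts about these bacteria. Intact cells can pass both the washes and the cushion, and only an estimated 25–45% of their iron is magnetite. Enzymatic lysis opens roughly 90%, which overstates free magnetosomes by 25–45% if cells and particles are recovered equally. Each reaction would then hold about 0.7–0.8 mg of useful iron, although the batch would appear to outyield a better-lysed one. This estimate has not been validated, so remove the cells instead of correcting for them. Use cold, pulsed sonication for 20 minutes, confirm about 99% lysis by counting stained cells, and check the product by electron microscopy before dispensing by iron.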